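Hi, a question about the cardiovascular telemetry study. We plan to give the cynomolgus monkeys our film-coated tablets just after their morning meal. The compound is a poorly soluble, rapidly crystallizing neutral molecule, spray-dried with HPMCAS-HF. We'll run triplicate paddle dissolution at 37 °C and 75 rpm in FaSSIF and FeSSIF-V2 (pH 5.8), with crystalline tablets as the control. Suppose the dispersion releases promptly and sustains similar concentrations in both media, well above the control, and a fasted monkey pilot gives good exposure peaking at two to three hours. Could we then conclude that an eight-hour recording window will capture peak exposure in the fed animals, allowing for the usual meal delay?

Extrapolating from a fasted peak by adding a meal delay assumes that the tablet disintegrates in the stomach, that its contents empty steadily with the food, and that the drug arrives in the intestine still able to dissolve. The proposed evidence must be weighed against each requirement.

HPMCAS-HF normally dissolves near the upper end of intestinal pH, so poor release at pH 5.8 would be an obvious concern. Prompt release in FeSSIF-V2 answers that, and sustained concentrations above the crystalline control argue against rapid intestinal precipitation. The fasted pilot shows that the formulation can deliver drug in this species.

Both media, however, represent the intestine and receive a fresh tablet. In a fed animal, the tablet first spends time in a stomach whose pH rises with the meal and then falls. Under acidic conditions the polymer is insoluble, so a polymer-rich tablet may disintegrate much more slowly than it does in either medium. Intact tablets and large fragments tend to be retained until fasting contractions resume. From recollection, that retention can last many hours in fed cynomolgus monkeys, well beyond the familiar delay for a disintegrating tablet in humans. The fasted pilot, with its shorter gastric residence, does not test this.

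Good disintegration would not fully settle the matter either. Hours of hydration can let a rapidly crystallizing drug crystallize within the dispersion, and any drug released while the meal buffers the stomach may precipitate before emptying. Being neutral removes pH-dependent solubility but prevents neither process. The fed peak could therefore be later, lower or both, and an additional delay of five to six hours would already put it at the edge of the recording.

The eight-hour window cannot be justified from these results. It should be set from a small fed pharmacokinetic pilot using the actual tablets and meal, sampled through 24 hours. Otherwise there is a substantial risk of missing peak exposure and obtaining a falsely reassuring cardiovascular result.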